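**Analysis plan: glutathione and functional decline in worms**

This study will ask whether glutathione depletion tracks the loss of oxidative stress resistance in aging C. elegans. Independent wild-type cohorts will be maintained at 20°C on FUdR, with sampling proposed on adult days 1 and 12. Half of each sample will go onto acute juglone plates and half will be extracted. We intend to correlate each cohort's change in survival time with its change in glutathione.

Both changes will be calculated from the age of peak resistance. In such worms, juglone resistance crests near day 3, and day 12 outperforms day 1, so the proposed subtraction would record decline as gain.

Since laboratories obtain differing results, a pilot will cover days 1, 3, 5, 8 and 12 on juglone, paraquat and heat, fixing a separate reference age for each. We expect day 3 for juglone. If the pilot agrees, the primary correlation will use day 3 minus day 12 for both survival and glutathione.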